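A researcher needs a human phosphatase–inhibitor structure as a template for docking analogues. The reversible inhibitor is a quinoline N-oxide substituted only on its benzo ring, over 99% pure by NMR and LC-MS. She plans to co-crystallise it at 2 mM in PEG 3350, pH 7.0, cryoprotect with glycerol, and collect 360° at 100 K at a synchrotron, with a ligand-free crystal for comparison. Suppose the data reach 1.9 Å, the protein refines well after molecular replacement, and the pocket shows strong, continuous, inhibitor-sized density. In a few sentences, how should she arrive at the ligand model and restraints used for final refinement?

The usual route is to generate restraints from the compound's SMILES, fit it into difference density and refine. That works provided the molecule contributing to the diffraction is still the one in the vial, so the first step is to consider what could separate the two.

A contaminant could occupy the pocket if it bound far more tightly, but purity above 99% makes that a remote explanation. Glycerol or PEG could imitate a ligand, though hardly a strong, flat, bicyclic shape absent from the ligand-free crystal. Protonation is also straightforward, because quinoline N-oxides are very weak bases and the group will be unprotonated at pH 7.0.

The reactivity of the N–O bond is harder to dismiss. X-rays generate electrons that remain mobile at 100 K, and aromatic N-oxides can be reduced to the parent heterocycle. A full rotation could therefore average intact inhibitor with the quinoline. Ultraviolet exposure during handling can also rearrange an N-oxide with a free C2 into the 2-quinolone. Either product would give continuous, inhibitor-sized density, and restraints would hold an oxygen on nitrogen regardless. For docking, that atom matters because it determines the hydrogen bonds analogues will be scored against. Conversion is only a risk, but 1.9 Å data should usually reveal where a well-ordered oxygen sits.

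She should therefore place the ring system without that oxygen and compare difference maps from the earliest adequately complete wedge and the final one. A stable peak about 1.3 Å from N1 justifies the N-oxide, with dictionary restraints specifying a planar N⁺–O⁻ group. A fading peak calls for the same restraints against the early data. Oxygen on C2 calls for lactam restraints, and no peak supports modelling only the quinoline, with neither presented as the intact inhibitor. Choosing the final model this way needs no further beamtime and is very likely to expose any substantial conversion.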